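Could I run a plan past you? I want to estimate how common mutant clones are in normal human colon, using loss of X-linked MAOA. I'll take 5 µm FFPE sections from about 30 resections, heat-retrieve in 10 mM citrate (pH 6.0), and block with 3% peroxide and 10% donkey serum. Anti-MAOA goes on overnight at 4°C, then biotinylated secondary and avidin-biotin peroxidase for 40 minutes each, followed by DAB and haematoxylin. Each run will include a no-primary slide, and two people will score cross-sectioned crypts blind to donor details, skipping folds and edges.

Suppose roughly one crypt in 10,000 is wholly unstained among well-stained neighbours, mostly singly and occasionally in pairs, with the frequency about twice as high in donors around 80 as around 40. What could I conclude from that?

You could conclude that normal colon carries rare MAOA-deficient somatic clones, occupying about one crypt in 10,000, and that they accumulate with age.

The biology fits well. Each cell has only one active copy of MAOA, in women as well as men, so a single hit in a stem cell can remove the protein. If that cell's descendants take over the niche, the whole crypt turns negative. A doubling between 40 and 80 is about what a steady rate of such events would give. As for the pairs, independent hits in adjacent crypts would be very rare at this frequency, so they most likely come from a mutant crypt dividing by fission.

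With only one antibody, I do ask myself whether a blank crypt could just be somewhere it failed to bind. But what would that take? Poor fixation, uneven retrieval and bubbles give patches or gradients that ignore crypt boundaries. Here the failure would have to cover exactly one crypt, spare its neighbours a few micrometres away, and happen twice as often in older donors scored blind. That isn't plausible, especially with folds and edges excluded. A mutation might destroy the epitope while leaving some protein behind, but that crypt would still be a mutant clone and would belong in your count. So I'm comfortable reading these as clones.

I'd report the frequency per donor against age, counting each pair as one clone and recording its size separately. You'll get only about ten negative crypts per 100,000 scored, so aim for tens of thousands per donor or more. The figure describes fixed, heritable loss at this one locus, and its slope with age estimates how quickly crypts acquire it.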